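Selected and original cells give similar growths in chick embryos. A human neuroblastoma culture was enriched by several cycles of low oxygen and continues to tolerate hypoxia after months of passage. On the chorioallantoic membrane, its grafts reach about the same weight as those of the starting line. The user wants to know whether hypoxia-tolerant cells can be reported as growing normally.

Both sets of grafts may consist of the same kind of cell. Enriched cultures can keep their trait while harboring plenty of parental-like cells, which may then dominate in the egg. Identify a heritable feature of the enriched population, such as a separate DNA-content peak. Measure its frequency in the suspension applied and in each graft or distant deposit, counting only human cells. A sharp drop, confirmed with a second marker, means other cells outgrew it. Without these counts, state only that the mixed culture formed tumors of undetermined origin.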